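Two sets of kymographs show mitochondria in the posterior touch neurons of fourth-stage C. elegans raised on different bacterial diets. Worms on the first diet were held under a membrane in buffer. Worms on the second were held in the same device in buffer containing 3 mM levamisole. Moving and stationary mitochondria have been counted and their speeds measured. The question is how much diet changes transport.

Each animal yields a fraction f = moving / total, which reflects both its biology and its preparation. Suppose diet multiplies f by B and levamisole multiplies it by L. The observed ratio between groups is then B × L. Because L is roughly 2, even under a membrane, doubling requires no dietary effect. For anterograde speed, L is nearer three quarters, so no single correction fixes both measures. These factors are tentative, and imaging one diet with and without drug checks them. To isolate B, film both diets drug-free, making L = 1.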